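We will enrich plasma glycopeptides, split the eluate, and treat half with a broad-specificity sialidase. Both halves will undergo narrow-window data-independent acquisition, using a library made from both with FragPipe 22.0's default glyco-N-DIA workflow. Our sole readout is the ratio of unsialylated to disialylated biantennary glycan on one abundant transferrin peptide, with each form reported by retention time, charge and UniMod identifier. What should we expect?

Comments: Enrichment often favours some glycans, but it precedes the split and so cannot create a difference between the halves.

The library does impose an all-or-nothing admission rule, and such rules mislead when the answer depends on cases that cannot qualify. This workflow exports only glycans with UniMod identifiers, losing nearly half of plasma identifications, which extra runs cannot restore. A full inventory would call for direct searching in Byonic with MS1-derived precursors.

However, both of your glycans have identifiers. Others will be dropped, but they enter neither numerator nor denominator. Expect the ratio to rise sharply as the enzyme removes sialic acid.

1. Build the library with the default settings.
2. Acquire both halves with 3 Th windows.
3. Divide the unsialylated peak area by the disialylated area in each half, and compare the ratios.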